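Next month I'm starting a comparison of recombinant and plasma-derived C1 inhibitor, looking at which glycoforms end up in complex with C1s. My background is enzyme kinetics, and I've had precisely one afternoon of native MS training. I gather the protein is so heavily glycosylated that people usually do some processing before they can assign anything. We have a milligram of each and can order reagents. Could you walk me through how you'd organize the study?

I'd form the complexes with untreated inhibitor first, and trim the glycans only afterward for measurement. Trimming first could change the very preference you want to study, even for sugars that stay attached. Core fucose, for example, can lose its effect on a serpin once the sialic acids are gone, possibly because it works by positioning the glycan's outer arms. This varies between proteins and even sequence variants, so it needs checking for C1 inhibitor. Because the C1s complex is covalent, you can also isolate it and analyze its glycans without relying on native MS.

Spend the first week on familiar ground. Aliquot both preparations, titrate them against active C1s, and measure association rates and inhibition stoichiometry. Check by SDS-PAGE for cleaved material, since inactive inhibitor would masquerade as disfavored glycoforms. Note the recombinant host too, as it largely determines the glycans.

Next, use about 100 micrograms of each to establish the readout. Order sialidase, PNGase F, O-glycosidase and desalting columns. Compare untreated and desialylated protein at 2 to 5 micromolar in 150 mM ammonium acetate near pH 7, with an experienced operator helping. Expect untreated spectra to be largely unresolved. If sialidase isn't enough, try removing the N-glycans or simple O-glycans, remembering that each digest erases information and may be incomplete on folded protein.

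For the comparison, run triplicate reactions of about 50 micrograms at 37 °C, with enough C1s to consume roughly 20% and 50% of the active inhibitor. This is a competing substrates experiment, so complete conversion hides rate differences. Include controls without C1s, separate complex from free inhibitor, and process the input and both fractions identically. Size exclusion may resolve them poorly because the inhibitor runs unusually large, so pilot it and keep gel bands as the fallback for digestion.

Make glycopeptide LC-MS your main quantitative readout, ideally through a core facility, because it retains sialylation and distinguishes inhibitor glycans from those on C1s. Native MS then adds whole-molecule combinations where they resolve. Compare each complex with its own input before comparing sources, and if a preference emerges, test its cause by measuring the kinetics of deliberately trimmed inhibitor. Before relying on any result from inhibitor trimmed beforehand, check for each source that trimming before and after the reaction gives the same glycoform enrichment at the same C1s dose.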